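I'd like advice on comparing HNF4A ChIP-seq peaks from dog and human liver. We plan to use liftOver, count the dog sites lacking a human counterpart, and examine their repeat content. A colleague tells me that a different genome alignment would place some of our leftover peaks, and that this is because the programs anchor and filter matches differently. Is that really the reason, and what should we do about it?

That explanation is possible, but it has not been demonstrated. Extra placements might also come from unequal cutoffs, or from matches to paralogs or repeats. You can act without settling the cause. Pairwise chains and multispecies alignments can miss partly different peaks, so a repeat analysis of liftOver's leftovers could include many sites that align elsewhere. Measure how much this matters in your dog data as follows.

First, obtain dog-to-human chains and an Ensembl EPO alignment that use the same assemblies as your peak files. Lift the dog peaks at minMatch 0.1, which asks for a tenth of each peak to map. Look up every peak in EPO as well, and score a success whenever at least one dog base is paired with a human base. Gaps don't count.

Next, provisionally treat anything placed by either source as alignable. Draw a few hundred liftOver failures and some successes, and evaluate them with a 10% requirement in both sources. Look at whether the genes on either side match between dog and human, and whether the sources agree when both offer a position.

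If many failures are recovered in the right gene neighborhood and shared positions agree, adopt the combined result. If recovery is slight, carry on with liftOver alone. If positions clash or gene order is broken, begin by tightening the cutoff. Should this inspection be impractical, combine the sources and label positions supported by only one as uncertain.

Then sort the alignable sites. Those overlapping a human HNF4A peak by one base or more are conserved, and the remainder are alignable but unbound.

Finally, with N dog peaks, A placed by liftOver, B by EPO and C by both, report 1 − (A + B − C)/N as the non-alignable fraction. Examine repeat content in that group, keeping the alignable but unbound sites out of it.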